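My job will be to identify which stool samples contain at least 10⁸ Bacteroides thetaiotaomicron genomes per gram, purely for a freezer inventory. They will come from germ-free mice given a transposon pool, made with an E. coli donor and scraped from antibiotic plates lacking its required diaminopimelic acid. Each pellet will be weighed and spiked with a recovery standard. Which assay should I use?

Uneven extraction is the first thing anyone would raise, but the standard lets me correct for that. I also notice a live helper upstream of an empty gut. The donor can survive this selection and expand unseen by a recipient-specific assay, so its metabolism could be credited to Bacteroides.

That mistake requires a claim about purity or causation, though, and I am only counting Bacteroides genomes. E. coli may well be present. Even if it changes their number, the resulting number is exactly what the inventory needs.

I'll use ordinary species-specific qPCR with a standard curve, correct for recovery and pellet mass, and list the samples that meet the threshold.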